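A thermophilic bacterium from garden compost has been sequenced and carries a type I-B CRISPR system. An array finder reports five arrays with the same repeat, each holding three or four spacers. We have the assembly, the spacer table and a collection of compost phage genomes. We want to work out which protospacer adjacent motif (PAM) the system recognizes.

Distinct spacers come from different pieces of foreign DNA, so their ends should vary, whereas repeats are copies of one sequence.

Software estimates the repeat from agreement among its copies. With only four or five, a degenerate outer copy can probably shorten that estimate. If k bases are dropped, every reported spacer inherits them.

Each inherited base matches the phage about one time in four, so a true target gains about 0.75k mismatches. For k = 8, that is six, which defeats a strict filter. If the block is at the 5′ end, the extracted flank also moves k bases upstream. The PAM then lies within the supposed protospacer, where no wider flank can reach it.

The remedy follows from that inheritance. Orient the distinct spacers, stack them by each end in turn, and calculate f = (count of the commonest base)/(number of spacers) for each column. If several consecutive terminal columns have f near 1, their number is k. Return those bases to the adjoining repeat, confirm that the internal repeats agree, and only then search. The resulting motif remains provisional until tested by interference.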